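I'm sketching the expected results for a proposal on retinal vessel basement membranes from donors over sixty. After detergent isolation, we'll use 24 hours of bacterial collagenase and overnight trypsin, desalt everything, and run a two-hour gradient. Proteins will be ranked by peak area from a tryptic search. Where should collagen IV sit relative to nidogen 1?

Notice that you're measuring something after a treatment chosen to destroy it. Such predictions tend to be too gloomy, since the feature being read can outlast the rest. Coral algae killed by formalin, for instance, reportedly go on excluding a viability dye if they were alive when fixed, although nobody knows why.

For you, the casualty is the triple helix, whose fragments escape the search. The collagenase-resistant NC1 domains at the chain ends probably supply strong peptides regardless. If you reasoned from the helix alone and drew collagen IV level with nidogen, your bar would be three- to fivefold too short.

Draw it among the leaders. In whole digests of these membranes, its chains together give about 13–21% of matrix peak area, against about 4% for nidogen 1. Label the range as approximate, because it rests on limited data. When you run the samples, leave cellular proteins out of the total, and use an α1:α2 ratio near 2:1 as your rough check.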